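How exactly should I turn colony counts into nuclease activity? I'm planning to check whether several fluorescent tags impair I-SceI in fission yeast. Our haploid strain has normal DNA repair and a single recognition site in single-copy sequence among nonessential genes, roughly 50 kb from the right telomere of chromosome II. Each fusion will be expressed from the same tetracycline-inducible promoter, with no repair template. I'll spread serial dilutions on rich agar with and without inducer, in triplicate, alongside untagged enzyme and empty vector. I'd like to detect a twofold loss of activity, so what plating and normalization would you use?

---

Colony counts measure nuclease activity only if cutting usually prevents a colony from forming. In a haploid with no repair template, that is often reasonable: precise rejoining restores the site, both sister chromatids can be cut, and persistent breaks kill. Rare survivors with mutated sites would add only a small background.

The position of this site changes the argument. A break roughly 50 kb from the telomere, in a region of nonessential genes, can release a terminal fragment that the cell probably does not need. The remaining end still needs stabilizing, but resection must travel some distance before destroying anything essential. That leaves time for telomere addition or recombination with the related subtelomeric sequences of other chromosome ends. Single-copy sequence at the cut does not rule out such rescue, and normal repair keeps those routes available. Once the site is lost, the cell is immune to further cutting.

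There is consequently a substantial risk that efficiently cut cells will pause and then form colonies anyway. The rescue frequency cannot be predicted from the description, but if it is high, active and impaired fusions will give similar counts. Dividing induced by uninduced counts and normalizing to empty vector cannot restore that lost range. Continuous induction also compresses differences, because an enzyme with half the activity still has days to cut.

No plating scheme in this strain should therefore be trusted to resolve a twofold loss. The better plan is to induce in liquid and measure cutting over an early time course by qPCR across the site, normalized to a distant locus and to time zero, using three independent cultures. After correction against empty vector, the initial rate of intact site loss for each fusion, divided by that for untagged enzyme, estimates relative activity. Sampling must precede the plateau, and an immunoblot should check whether slower cutting simply reflects less protein.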